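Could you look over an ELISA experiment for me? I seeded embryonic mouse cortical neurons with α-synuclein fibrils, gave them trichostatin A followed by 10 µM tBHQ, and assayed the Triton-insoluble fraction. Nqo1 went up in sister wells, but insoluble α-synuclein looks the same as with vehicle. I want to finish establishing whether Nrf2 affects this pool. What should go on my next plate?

Such data can arise because tBHQ stresses neurons while inducing Nrf2 targets. That stress may cancel the benefit, although this is unproven, so reconsider the activator first. Give 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA for 8 hours. Measure Srxn1 in astrocytes for Nrf2 activation, and Jun in astrocyte-free neurons for stress. At equal Srxn1 induction, choose an effective dose with no Jun rise and no death at 24–48 hours. Expect nanomolar CDDO-TFEA, which does lower α-synuclein after trichostatin A, then repeat your ELISA.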